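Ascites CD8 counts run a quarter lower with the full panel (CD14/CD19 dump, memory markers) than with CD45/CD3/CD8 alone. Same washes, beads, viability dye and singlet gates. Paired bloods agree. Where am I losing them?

Most likely in the dump gate. Real CD8 T cells in ascites can carry CD14, apparently acquired from myeloid cells. They rarely do in blood, which would explain why your paired bloods agree.

The quickest check is to regate the full-panel file using only the CD45/CD3/CD8 strategy. If the count returns, add the gates back one at a time, then backgate the lost events on scatter, CD3 and CD8. I'd consider these causes, in order:

1. You're dumping CD14+ CD8 T cells. They could account for a quarter, but their frequency varies between donors and labs, so check yours. Give CD14 its own channel with a fluorescence-minus-one control, dump only CD19, and count singlets with lymphocyte scatter and convincing CD3 and CD8 regardless of CD14. Conjugates with macrophages can also survive singlet gating, but show higher scatter and bright CD14. For those, try 2 mM EDTA in cold buffer and filter just before acquisition.

2. The short panel is overcounting. Ascites can be rich in autofluorescent macrophages that bind antibody and pass as CD3+ CD8+, in which case the lower count is the better one. Look for high side scatter and diagonal staining. Use human Fc block for 10 minutes before staining, plus a monocyte blocker if you use cyanine tandems.

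3. A memory marker is spilling into the dump. Ascites T cells are more often activated or memory cells, so a gate that suits blood can clip them. Plot the dump against each marker, then correct the compensation or reset the gate on ascites.

If regating doesn't restore the count, compare CD3 and CD8 brightness and bead counts between tubes. Dimmer staining suggests interference from an added reagent, which you can find by adding the antibodies back in groups.

On the next sample, run the short panel, the short panel plus the original dump, and the full panel minus dump, all Fc blocked. Loss in the second tube implicates dump staining, while loss in the third points to the memory reagents. If it remains ambiguous, take counts from the blocked short panel with a tight lymphocyte gate.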